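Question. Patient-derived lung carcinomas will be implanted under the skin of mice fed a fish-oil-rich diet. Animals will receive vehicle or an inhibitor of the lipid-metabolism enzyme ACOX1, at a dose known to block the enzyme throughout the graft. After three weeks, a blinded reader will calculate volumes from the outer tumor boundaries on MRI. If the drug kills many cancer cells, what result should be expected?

Model answer. Poor drug penetration is the usual concern, but this dose reaches its target throughout the graft. More important is that an outline counts everything it encloses. When a whole mixture is credited to one constituent, that constituent is overestimated, especially once it becomes scarce. Chemists meet this when attaching polymer to cellulose: separate polymer particles become trapped in the product, and infrared analysis counts them as attached.

Here the constituent of interest is living carcinoma, and the boundary also encloses fluid, dead tissue and stroma. Volumes may therefore differ much less than cancer cell numbers do, and an active drug could be rejected.

In caliper-measured xenografts on fish oil, ACOX1 inhibition can remove cancer cells with no detectable change in size, apparently because fluid, necrosis and possibly stroma preserve the bulk. The evidence is limited, so overlapping MRI volumes in these patient-derived grafts are plausible but not assured.

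To find out, base efficacy on histology and keep volume secondary. Collect both arms together, then drain and weigh the tumors. Stain at least three evenly spaced whole sections for pan-keratin, using adjacent H&E sections to locate necrosis. Multiply the fraction of tissue occupied by intact, non-necrotic, keratin-positive cells by drained weight. If bulk is masking a response, this burden should fall further than volume does.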